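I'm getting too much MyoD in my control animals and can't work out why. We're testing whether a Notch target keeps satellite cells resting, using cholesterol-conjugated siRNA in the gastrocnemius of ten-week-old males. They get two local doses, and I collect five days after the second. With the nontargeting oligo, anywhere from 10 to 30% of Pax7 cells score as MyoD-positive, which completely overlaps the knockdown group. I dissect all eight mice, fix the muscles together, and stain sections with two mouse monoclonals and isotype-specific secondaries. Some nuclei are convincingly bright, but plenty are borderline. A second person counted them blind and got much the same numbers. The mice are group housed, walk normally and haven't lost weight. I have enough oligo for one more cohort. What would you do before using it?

My best bet is that the injections are activating the cells, through needle injury or a reaction to the oligo. Resting adult muscle should have only a few percent MyoD-positive satellite cells, and five days falls within the repair response. Check your existing sections for central nuclei, embryonic myosin and macrophages. Bright MyoD cells clustered in those areas would point to injury.

The next suspect is the wait before fixation. Satellite cells begin activating in excised muscle, so plot the MyoD fraction against dissection order. Whatever that shows, fix or freeze each muscle before starting the next mouse.

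The borderline nuclei could also be background, which blind counting won't correct. Anti-mouse secondaries detect endogenous IgG, especially in damaged muscle. Run no-primary controls and each primary alone with both secondaries, confirm that the primaries are different subclasses (common Pax7 and MyoD clones are both IgG1), and use a Fab block. Set your threshold using untouched muscle and muscle three days after injury.

Before spending the oligo, compare untouched and vehicle-injected legs in three mice, fixed immediately. If vehicle raises MyoD, use a 31 to 33 gauge needle, inject 10 to 20 µL slowly, mark the track with fluorescent beads and score away from it. Collect at 10 to 14 days if knockdown lasts. If both legs are quiet, test a little nontargeting oligo at the current and a lower dose.

If local dosing always activates the cells and you can get Pax7-CreER, LSL-TVA mice, repeated tail-vein doses of concentrated RCAS carrying an shRNA and a reporter, given after tamoxifen, leave the muscle untouched. This may not work in every lab, so first check that a scrambled virus labels enough Pax7 cells to score at three weeks, with MyoD staying low.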